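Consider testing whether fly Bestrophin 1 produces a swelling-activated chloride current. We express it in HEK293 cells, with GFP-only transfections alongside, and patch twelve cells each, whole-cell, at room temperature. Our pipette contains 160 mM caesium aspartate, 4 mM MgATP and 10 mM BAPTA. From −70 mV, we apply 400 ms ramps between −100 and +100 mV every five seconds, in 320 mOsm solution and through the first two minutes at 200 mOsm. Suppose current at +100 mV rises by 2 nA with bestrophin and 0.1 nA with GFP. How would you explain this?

In whole-cell recording, the pipette solution replaces the cell's small solutes, so we largely choose which currents can flow. Caesium suppresses potassium currents, aspartate passes poorly through most chloride channels, and 10 mM BAPTA holds bulk calcium too low to open calcium-activated channels. Lowering the bath from 320 to 200 mOsm swells the cell, and any anion channels that open let bath chloride enter at +100 mV, which we record as outward current.

HEK293 cells have their own swelling-activated anion current, which can reach nanoamperes when fully developed, so we should ask how much of our signal it supplies. It generally builds over several minutes at room temperature, and the GFP cells measure it with the same solutions and over the same two minutes. It amounts to 0.1 nA, or 5% of the rise with bestrophin. Ordinary differences in cell size or swelling across twelve cells per group would not bridge that gap. Bestrophin would have to increase the early host current about twentyfold while conducting little itself. Since bestrophins are themselves pore-forming anion channels, unrelated to the LRRC8 proteins that carry the host current, that is a much less likely explanation than conduction through the channel we introduced.

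We therefore explain the result as fly Bestrophin 1 reaching the plasma membrane and opening in response to swelling, contributing roughly 1.9 nA at +100 mV without needing a rise in bulk calcium. We can read the charge carrier from the ramps we already have. After we subtract the 320 mOsm trace, a chloride current should reverse well below 0 mV, because chloride is outside and aspartate inside, whereas a nonselective leak would reverse near zero. Dividing by cell capacitance and plotting successive ramps against time, we should see current density climb soon after the solution change in bestrophin cells while the GFP cells stay close to baseline.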